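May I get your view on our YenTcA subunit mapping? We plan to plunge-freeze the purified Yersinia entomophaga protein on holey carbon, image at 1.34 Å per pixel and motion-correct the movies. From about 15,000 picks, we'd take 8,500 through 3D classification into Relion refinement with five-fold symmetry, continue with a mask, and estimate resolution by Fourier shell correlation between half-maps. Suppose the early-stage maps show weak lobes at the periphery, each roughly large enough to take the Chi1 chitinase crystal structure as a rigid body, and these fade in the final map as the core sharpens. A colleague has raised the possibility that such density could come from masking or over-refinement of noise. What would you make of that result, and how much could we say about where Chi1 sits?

The order of events is your best evidence. Overfitted noise tends to build up as refinement proceeds, and mask artefacts appear once the mask is applied. Your lobes are present early and fade later, so your colleague's explanation is unlikely, especially if they appear in both unmasked half-maps and were absent from the starting reference.

Fading is what I'd expect from a mobile or partly occupied subunit. Alignment becomes dominated by the rigid core, five-fold averaging blurs copies in different positions, and sharpening makes diffuse density harder to see. A tight mask could also trim it, so inspect the final map unmasked, unsharpened and low-pass filtered.

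The real limit is identification. A lobe of the right volume gives little information about orientation, and YenTcA also contains Chi2, which has a related fold and broadly similar size. The assignment becomes much stronger if Chi2 is accounted for elsewhere.

I'd read the lobes as probably real, flexible or incompletely occupied parts of the complex, and present them as a tentative, approximate location for Chi1. Show the early map, but don't claim an orientation or contacts. Symmetry expansion with focused classification may improve the density, while labelling or a Chi1-deficient comparison would establish its identity.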